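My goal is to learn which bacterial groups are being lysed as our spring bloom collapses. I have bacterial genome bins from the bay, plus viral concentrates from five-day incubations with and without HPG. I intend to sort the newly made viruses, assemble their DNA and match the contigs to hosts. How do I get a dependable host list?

Your list can include only viruses bright enough to sort. A customary 30-minute click may leave many below detection, making their hosts look untouched. Begin with six hours, no oxygen and very little dye, which can raise signal and reduce background while leaving sequenceable DNA.

Wash both concentrates three times with 0.02 µm-filtered PBS on 100 kDa filters. From argon-bubbled solutions, prepare fresh 250 µL reactions containing 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mM aminoguanidine. Incubate in nearly full, closed tubes in darkness at room temperature.

Wash again, add SYBR Gold, refrigerate and sort within 12 hours, collecting events above the identically clicked no-HPG control. Freeze in liquid nitrogen, lyse with alkali and perform multiple displacement amplification. Then sequence, assemble and predict hosts.

Support for this timing is limited, so check 30-minute aliquots of both concentrates at unchanged settings. Do not treat a missing host as uninfected, especially since RNA viruses and genomes below 10 kb are easily missed.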